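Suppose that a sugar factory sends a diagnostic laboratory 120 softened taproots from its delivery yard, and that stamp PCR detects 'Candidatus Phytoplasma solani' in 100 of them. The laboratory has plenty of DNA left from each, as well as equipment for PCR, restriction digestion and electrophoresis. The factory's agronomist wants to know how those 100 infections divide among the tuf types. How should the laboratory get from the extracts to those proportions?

A root is typed correctly only if its tuf gene amplifies and the digest then distinguishes its type.

Consider amplification first. Let p be the fraction amplified by Tuf1f/Tuf1r followed by fTufAy/rTufAy. In beet, p can be little more than one half. Stamp has already shown that the remainder are infected, so rerun their original extracts with fusAF1/tufBR1 and then fusAF2/tufBR1, including those with very weak bands. If this recovers a fraction r, then:

coverage = p + (1 − p)r

With p near one half and r around nine tenths, almost every root becomes typable. These values are thinly supported, so calculate and report your own, retaining unrecovered roots as partial genotypes.

Now consider discrimination. With HpaII alone:

apparent tuf-b = true tuf-b + tuf-d

Two unknowns require another measurement. Alongside HpaII at 37°C, therefore, digest a separate aliquot with TaiI at 65°C. Fragment sizes depend on the amplicon, so read both on 8% polyacrylamide against references from the same primer system. Confirm representatives by sequencing, then divide each type's count by the total typed.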